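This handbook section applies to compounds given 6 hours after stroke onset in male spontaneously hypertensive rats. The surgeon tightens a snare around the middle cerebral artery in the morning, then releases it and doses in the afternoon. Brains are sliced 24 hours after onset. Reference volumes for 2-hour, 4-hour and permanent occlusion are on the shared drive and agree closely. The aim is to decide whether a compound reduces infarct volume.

1. Compare the compound with vehicle animals also released at 6 hours. Late reflow can enlarge infarcts beyond permanent occlusion despite the early plateau, so the reference volumes could conceal protection.

2. Plan for vehicle infarcts near 1.5 times the permanent volume. A compound that merely matches the permanent value may therefore be working.

3. Include a permanent group, because experience elsewhere is mixed and you must establish the excess here.

4. See the artery refill before closing, since a vessel that stays shut turns that animal into a permanent occlusion.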